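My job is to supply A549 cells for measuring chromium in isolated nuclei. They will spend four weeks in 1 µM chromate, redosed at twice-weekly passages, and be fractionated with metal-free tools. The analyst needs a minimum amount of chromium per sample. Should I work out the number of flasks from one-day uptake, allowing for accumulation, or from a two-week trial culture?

Contamination from steel would be most people's first thought, but our tools are metal-free.

The weaker point is expecting an effect to deepen simply because treatment continues. It can just as well recede. Fruit flies kept cold don't sink ever further into ovarian dormancy: yolk becomes rare around three weeks and then returns, probably as the arrest weakens.

For me, continued chromate is the continued cold, and burden is what I would be trusting to deepen. If it recedes, I will grow too few flasks.

In fact, passaged A549 cells can level out at about one third of their 24 h chromium, for no established reason. I will run the trial culture, budgeting provisionally for 90 µM and perhaps half the untreated cell yield. I will measure weekly at a fixed density, medium volume and time since dosing, and set the flask number from the chromium actually recovered.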